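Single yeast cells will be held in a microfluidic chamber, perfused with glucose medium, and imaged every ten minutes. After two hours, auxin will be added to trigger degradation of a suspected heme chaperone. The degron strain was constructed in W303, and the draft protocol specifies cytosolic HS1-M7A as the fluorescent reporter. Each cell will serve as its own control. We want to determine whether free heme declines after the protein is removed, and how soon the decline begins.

We will verify HAP1 and, if it is functional as expected for W303, make HS1 the reporter. Active Hap1 keeps free heme low in healthy cells, usually leaving M7A only a few percent occupied. Its reputation as a midrange sensor comes from Hap1-defective S288C. Neither frequent imaging nor within-cell comparison can reveal a decline in a sensor that is already empty, whereas HS1 should start about 70% full.

That expectation comes from sparse data, and conditions in the chamber may shift it. Before the main runs, we will image both sensors there without auxin and keep the one whose downward range best exceeds the noise between replicates.

Calibration will use the degron strain and the same optics. With R denoting eGFP/mKATE2, occupancy equals (R − R_empty)/(R_full − R_empty), with the empty limit taken from heme-depleted cells and the full limit from permeabilized, hemin-saturated cells.

Onset will be the first sustained fall below each cell's baseline that exceeds fluctuations in vehicle-treated chambers. All strains compared will share one HAP1 genotype, because losing Hap1 slows delivery of new heme.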